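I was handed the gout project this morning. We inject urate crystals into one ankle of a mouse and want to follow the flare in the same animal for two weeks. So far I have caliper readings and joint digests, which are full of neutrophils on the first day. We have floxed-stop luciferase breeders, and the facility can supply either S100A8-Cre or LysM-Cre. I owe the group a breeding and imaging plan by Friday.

My instinct is to match the driver to the cell and take S100A8. But the camera has to pick those cells out from everything else that glows. In uveitis, that line can miss a heavily neutrophilic eye in the living mouse, while the broader LysM gives a clear difference between sides. Nobody has pinned down why, though S100A8 reporters have luminous skin before any challenge. My joint is wrapped in skin and sits beside a bare paw.

So LysM is my provisional choice. The evidence is slight even for eyes, and an ankle might behave differently. I will breed a few of each and let contrast in live animals decide.

I want albinos if we can get them. I'll take baseline images and drop mice whose ankle signal is over two standard deviations from their genotype's average. I'll aliquot one lot of luciferin, inject ten minutes before imaging, and cover the toes and tail. Three minutes is my starting exposure, adjusted as needed, and I'll average three or four because repeats can wander by nearly a fifth.

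What should I plot? Fold change from day zero would mislead me whenever the whole mouse is brighter. I'll use (injected ankle flux − opposite ankle flux) / fur flux, all from the same session. The fur patch will be fixed and well away from the joint, and I must check that it suits this site.

A line passes if that value climbs above both its baseline and saline-injected controls, then falls in step with flow cytometry. If a plainly swollen ankle gives nothing, I'll image both joints with the overlying tissue removed at the endpoint. A difference seen only then would point to masking.

If LysM wins, I'll describe the result as relative myeloid signal from the ankle region. I will still need digests for cell counts and the neutrophil fraction.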